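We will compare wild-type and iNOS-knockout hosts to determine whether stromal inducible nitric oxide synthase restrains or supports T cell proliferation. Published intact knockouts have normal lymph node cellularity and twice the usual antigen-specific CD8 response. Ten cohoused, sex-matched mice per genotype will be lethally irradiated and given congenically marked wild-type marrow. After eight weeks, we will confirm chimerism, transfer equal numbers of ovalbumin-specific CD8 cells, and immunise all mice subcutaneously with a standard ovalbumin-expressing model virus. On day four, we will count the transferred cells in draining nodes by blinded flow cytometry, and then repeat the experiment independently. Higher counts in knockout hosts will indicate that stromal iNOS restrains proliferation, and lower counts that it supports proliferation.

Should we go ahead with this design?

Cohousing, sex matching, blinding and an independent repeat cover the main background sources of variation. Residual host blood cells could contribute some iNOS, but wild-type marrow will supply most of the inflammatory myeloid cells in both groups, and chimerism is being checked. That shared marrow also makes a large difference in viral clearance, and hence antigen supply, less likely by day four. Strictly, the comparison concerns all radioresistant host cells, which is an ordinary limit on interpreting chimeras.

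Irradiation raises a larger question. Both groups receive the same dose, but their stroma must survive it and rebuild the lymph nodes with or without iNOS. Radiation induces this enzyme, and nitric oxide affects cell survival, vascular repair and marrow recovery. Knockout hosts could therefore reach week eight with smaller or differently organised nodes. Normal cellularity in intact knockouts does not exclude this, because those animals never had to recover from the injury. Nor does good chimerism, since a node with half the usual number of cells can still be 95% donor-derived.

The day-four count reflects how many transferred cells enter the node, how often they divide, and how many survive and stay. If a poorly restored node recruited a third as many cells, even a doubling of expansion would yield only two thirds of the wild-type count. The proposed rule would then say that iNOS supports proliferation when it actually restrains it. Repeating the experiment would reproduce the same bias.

Measuring resting nodes would cover only part of this risk. After immunisation, a node swells by trapping circulating lymphocytes, including specific precursors, so recruitment could fail despite a normal baseline. A division dye would describe the cells that arrived without establishing comparable priming conditions.

Whether trapping really fails is beyond deduction. Experimental results indicate that it can: irradiated iNOS-deficient hosts may show no swelling and low specific counts, although intact knockouts respond well. The evidence comes from few animals, and impaired vasodilation is only a suspected cause.

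The design should be expanded before it proceeds, with immunised and unimmunised mice of each genotype, both as chimeras and unirradiated. Compare the fold increase in total and bystander lymphocytes over each group's own controls, and interpret specific counts only if that swelling is comparable. If knockout chimeras fail to swell, report the stromal role as unresolved. The defect is not certain to occur, but the original decision rule is clearly unsafe.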